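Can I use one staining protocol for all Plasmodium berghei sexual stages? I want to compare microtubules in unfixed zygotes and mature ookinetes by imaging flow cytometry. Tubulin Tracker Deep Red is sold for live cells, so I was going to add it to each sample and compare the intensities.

**Best answer:** That would probably suggest a false loss of microtubules. Four-hour zygotes stain directly, but intact 24-hour ookinetes seem to shut the dye out. Pretreat ookinetes for 2 minutes with 250 µg/mL lysophosphatidylcholine, and wash before adding the probe. Even then, just a subset will light up. Report its size, compare staining patterns instead of intensities, and verify suspected defects in fixed cells. Support for this is slim and labs report mixed outcomes, so split your first sample and see whether peripheral staining depends on the pretreatment.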